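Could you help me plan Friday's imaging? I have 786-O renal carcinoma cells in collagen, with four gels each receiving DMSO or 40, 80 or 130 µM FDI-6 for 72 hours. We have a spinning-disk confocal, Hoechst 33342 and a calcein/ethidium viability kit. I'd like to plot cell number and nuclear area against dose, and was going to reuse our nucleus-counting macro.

Build the count on cell bodies. High-dose FDI-6 can leave roughly half the cells without visible nuclei, often without ethidium labeling, so your macro could exaggerate cell loss while hiding damage. That estimate rests on little evidence, so measure it at each dose.

1. Stain live gels with 2 µM calcein-AM and 4 µM ethidium homodimer-1 for 30 minutes, adding 5 µg/mL Hoechst for the final 8. Collect full stacks, including transmitted light to flag dim bodies.
2. Outline cells from calcein, requiring neither a nucleus nor a round shape. Include ethidium-positive dead cells, and tabulate inseparable colonies separately.
3. Detect DNA independently, retain small fragments, and link each piece to its body. Keep bodies lacking signal, leaving their nuclear area blank.
4. Plot total cells, the fragmented fraction and the fraction without detectable nuclei for each gel. Put nuclear area beside these, since it covers only visible nuclei.
5. Compare with blinded manual body counts at every dose. Nearly all DMSO cells should show nuclei.
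6. Image unstained treated gels for compound fluorescence. Fix others for a second DNA dye, because quenching, altered uptake or efflux could also explain missing Hoechst.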